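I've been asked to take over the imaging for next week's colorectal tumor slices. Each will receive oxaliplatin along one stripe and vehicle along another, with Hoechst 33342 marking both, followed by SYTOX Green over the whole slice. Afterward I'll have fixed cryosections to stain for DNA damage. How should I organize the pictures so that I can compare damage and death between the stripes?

Above all, I must photograph Hoechst before any buffer or mountant touches the sections. Once they are wet, both dyes appear in all nuclei, despite fixation, and I lose the stripes and the identity of the dead cells. I can't assume dry SYTOX Green counts are dependable, so I'll collect those earlier, from the whole living slice. After antibody staining, I'll overlay the pictures using tissue contours, ignoring the damage signal. That fit is serviceable, although its error isn't established. I'll center my measurements on the dry stripes.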